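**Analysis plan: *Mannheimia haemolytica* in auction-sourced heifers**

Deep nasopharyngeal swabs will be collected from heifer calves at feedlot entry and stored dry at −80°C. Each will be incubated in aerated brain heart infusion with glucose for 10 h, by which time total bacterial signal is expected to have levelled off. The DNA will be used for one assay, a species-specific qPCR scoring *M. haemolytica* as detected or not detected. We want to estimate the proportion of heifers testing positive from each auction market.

**Incubation length.** A plateau in total 16S does not show that every species has finished rising. In this broth, *Histophilus somni* DNA from at least some culture-positive frozen swabs climbs until about 14 h, so a 10 h harvest sacrifices sequencing depth for it. Sequencing yield for *M. haemolytica* also tends to be better at 14 h.

Neither consideration applies to this study. Its sole readout is *M. haemolytica* qPCR, and that signal levels off by 8 h. A 10 h harvest already falls on the target's own plateau.

**Procedure and analysis.**

1. Distribute swabs from each market across processing batches. Include an unused swab and a known-positive swab in every batch.
2. Thaw each swab briefly and place its head in 14 mL of brain heart infusion containing 1% glucose.
3. Cover with an air-permeable seal and incubate at 35°C with vigorous stirring.
4. At 10 h, pellet 1 mL and extract the DNA, keeping the elution volume constant.
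5. Run the qPCR in duplicate with standards, no-template controls and an internal amplification control. Fix the positivity threshold from the assay's validation before examining study samples.
6. Accept a batch only if its controls behave as expected. Retest discordant duplicates, and dilute and retest inhibited extracts. Record unresolved samples as indeterminate.
7. For each market, divide the number of positive heifers by the number with valid results and give a 95% confidence interval, allowing for clustering by truckload. List indeterminate samples separately.

**Reporting.** Results will be described as detection after enrichment. Copy numbers will not be presented as bacterial loads in the animal, because growth in broth changes them.

The harvest is fixed at 10 h for every batch.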